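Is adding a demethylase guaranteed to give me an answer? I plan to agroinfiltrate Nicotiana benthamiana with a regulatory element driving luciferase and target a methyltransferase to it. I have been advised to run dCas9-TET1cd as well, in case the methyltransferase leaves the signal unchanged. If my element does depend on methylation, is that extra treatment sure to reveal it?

No, but it belongs in the experiment. In these leaves, a reporter that gains no noticeable signal from a targeted methyltransferase can dim markedly under targeted demethylation. The dimming requires TET1 catalysis and does not come from dCas9 binding alone. This is known for one methylation-activated Arabidopsis element, so treat your element's starting methylation as unknown.

Consider how the reading arises. Light reports activity at whatever methylation level the DNA reaches in the leaf. A methyltransferase changes that reading only if it adds marks and those marks still matter. The leaf might already methylate the element enough to saturate its activity, or methylation might be partial and the fusion too weak to raise it. In both cases there are marks to remove, which leads to this design.

1. Place the element upstream of a 35S minimal promoter and luciferase, with a guide and UBQ1-driven dCas9-TET1cd in the same construct.
2. Test three guides separately, one central and one at each end, because guide choice can decide whether a response appears.
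3. Include catalytically dead TET1cd, dCas9 alone, a scrambled guide and a methylation-independent element such as LAP1.
4. Infiltrate, spray with luciferin and image. Dimming specific to targeted, active TET1cd indicates that methylation supports activity.
5. If the outcome is unclear, bisulfite-sequence the reporter after scrambled-guide and targeted methyltransferase treatments, excluding Agrobacterium plasmid DNA. Low or partial methylation that fails to rise calls for another enzyme. A high baseline, or added methylation without added light, favors demethylation or a gain-of-methylation test in budding yeast, which lacks native cytosine methylation.

Build the three TET1cd constructs and their controls now, and infiltrate them in the same session as the methyltransferase.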